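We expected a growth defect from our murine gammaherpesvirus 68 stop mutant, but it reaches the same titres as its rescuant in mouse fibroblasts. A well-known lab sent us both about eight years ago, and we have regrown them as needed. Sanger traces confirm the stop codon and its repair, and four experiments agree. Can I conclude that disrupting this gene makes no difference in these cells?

Titres like these come from two lineages that have each collected mutations through plaque purification and passage. Even a well-sourced pair may differ by a dozen or more coding changes, which can hide a defect as well as cause one.

Have both working stocks sequenced genome-wide, align them against one reference, and look for unshared variants. If just the stop codon distinguishes them, your conclusion holds within the assay's precision. If more does, compare independent mutants with several intact strains. Until then, report similar growth with the backgrounds unverified.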